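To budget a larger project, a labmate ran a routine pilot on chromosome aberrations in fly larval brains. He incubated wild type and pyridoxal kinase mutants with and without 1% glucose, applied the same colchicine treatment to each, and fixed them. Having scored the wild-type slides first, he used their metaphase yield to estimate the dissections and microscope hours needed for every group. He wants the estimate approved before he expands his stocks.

The budget assumes that wild-type yield applies everywhere, and it may fall short for mutants in glucose. About two-fifths of their mitotic cells retain spindles under standard colchicine treatment, and some escape into anaphase, where they cannot be scored as metaphases.

He should improve the arrest and then estimate yield separately for each group. Every dish needs 1.7 mM tyrosine from the start of a four-hour incubation at 25°C, with 10 µM colchicine for the last hour and a half. This removes about half the resistance. Pyridoxal phosphate would be a false economy, since its similar benefit comes with suppression of the breakage under study.

For each group, he should then divide 800 by the mean number of scorable metaphases per brain, round up, and plan on no fewer than eight brains.

The supporting evidence is modest and covers one allele. He should therefore budget extra brains for tubulin staining and for comparing mutant breakage in glucose with and without tyrosine. His pilot slides can still supply valid aberration counts.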